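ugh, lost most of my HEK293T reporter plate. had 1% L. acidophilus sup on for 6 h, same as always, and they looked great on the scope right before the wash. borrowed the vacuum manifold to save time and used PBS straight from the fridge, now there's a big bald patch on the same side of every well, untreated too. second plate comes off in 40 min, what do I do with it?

Skip the manifold and the cold PBS for plate two. A bald patch on the same side of every well, including untreated ones, means the wash stripped the cells. HEK293T attach loosely, and cold makes them lift more easily.

Put some PBS at 37 °C now, ideally with calcium and magnesium, and bring your assay reagents to their working temperature. Then choose by readout:

- If your luciferase reagent works in culture medium, add it directly with no wash. For a secreted reporter, just sample the medium.
- If you need a separate lysis step, tilt the plate, remove the medium slowly with a hand pipette and add lysis buffer straight away, provided your kit tolerates a little leftover medium.
- If you must wash, do it once, running warm PBS slowly down the wall and removing it by hand.

Try a spare or untreated well first and check it on the scope. If cells still lift, spin the plate at about 200 × g for 3 minutes before removing liquid. Handle all the experimental wells alike.

I'd repeat plate one rather than trust its numbers. A co-transfected control such as Renilla may rescue a rough result where the signal is well above background. Coating the repeat with poly-D-lysine will make it much more forgiving.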